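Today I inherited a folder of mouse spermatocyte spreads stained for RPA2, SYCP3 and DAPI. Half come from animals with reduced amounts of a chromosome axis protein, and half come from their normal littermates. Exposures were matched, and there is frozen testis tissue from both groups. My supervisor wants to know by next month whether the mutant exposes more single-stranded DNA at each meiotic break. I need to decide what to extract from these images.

Most people would start by totaling RPA per nucleus, and I nearly did. But meiotic yeast spreads can carry big RPA clumps where DAPI is faint. These become commoner as the axis protein Red1 drops, and they appear even in rad50S cells, whose breaks stay unresected. Anything similar here could pass for extra resection.

That evidence is from yeast, so I will look first. If clumps are absent, I need no correction.

If they are present, I will tally them in at least 100 stage-matched nuclei per genotype. I want a control with unresected breaks for setting area and DAPI cutoffs, because a break-free animal could miss break-dependent aggregates. Working blind and keeping every nucleus, I will exclude the clumps, leave holes in the chromatin mask, and calculate remaining intensity minus remaining area times background per pixel. The control should land near baseline, and shifting the cutoffs should not change my answer.

This masking is unvalidated, and extra breaks also brighten nuclei. I will request separate break estimates and a physical measurement of tract length from the frozen tissue.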